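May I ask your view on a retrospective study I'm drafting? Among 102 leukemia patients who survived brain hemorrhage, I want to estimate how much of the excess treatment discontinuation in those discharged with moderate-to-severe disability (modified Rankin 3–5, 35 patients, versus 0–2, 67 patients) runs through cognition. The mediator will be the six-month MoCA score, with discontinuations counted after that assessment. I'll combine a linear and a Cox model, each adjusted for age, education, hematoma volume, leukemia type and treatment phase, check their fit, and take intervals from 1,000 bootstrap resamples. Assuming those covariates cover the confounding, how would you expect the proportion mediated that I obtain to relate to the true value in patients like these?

I'd expect it to land around the true value, though with a wide interval. I do pause over splitting Rankin into two groups, but that split defines the contrast you're asking about, and you chose a conventional boundary in advance. Could severity differences within each group get credited to cognition? A little, but the split captures most of the spread in disability, and hematoma volume absorbs some of the rest, so I'd guess at a few percentage points. Sampling error is much larger. With 35 patients in one group and a ratio of two estimated effects, chance could move you tens of points either way. I'd keep your grouping.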